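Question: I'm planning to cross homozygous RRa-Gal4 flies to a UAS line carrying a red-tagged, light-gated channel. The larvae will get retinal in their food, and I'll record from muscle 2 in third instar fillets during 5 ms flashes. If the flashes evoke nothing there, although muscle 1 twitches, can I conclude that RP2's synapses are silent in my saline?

Best answer: Not yet. You're using a response in one place as proof that the tool is present in another. Where expression is patchy, the cells left out contribute nothing, and get mistaken for cells that can't function. Something similar happens with mixtures of three or more plasmids: for unknown reasons, a cell expressing one often fails to express all the others.

Your twitch shows that aCC has the channel. RP2 may have too little, in which case you'd be calling a healthy synapse silent.

With the RRa driver-GFP chromosome, third instars carrying one copy can show only aCC, on muscle 1, and two copies add RP2, on muscles 2, 9 and 10. Labs don't all agree, and your construct may differ, but assume for now that your outcross is aCC-only. Bring the driver in from both parents, and keep that dosage in controls. Check for the red tag in RP2, posterior to aCC, and confirm that light makes it fire before interpreting a flat muscle trace.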